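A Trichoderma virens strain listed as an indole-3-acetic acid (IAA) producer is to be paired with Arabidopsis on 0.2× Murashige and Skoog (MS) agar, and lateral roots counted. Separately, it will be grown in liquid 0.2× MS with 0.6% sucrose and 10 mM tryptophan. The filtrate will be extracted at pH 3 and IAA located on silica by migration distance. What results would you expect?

Model answer: The chemical assignment depends on a single number. Different molecules can share such a number, so an expected product can appear present when something else is responsible. Mass alone similarly confuses an infection marker in beer with its familiar isomer, coumaroylserotonin. Here migration distance replaces mass, and the fungus supplies the alternative molecules. A matching spot beside well-branched roots would invite an unsupported claim that fungal IAA caused the branching.

I would expect more lateral roots and possibly a spot, but quite possibly no detectable IAA. Established producers can behave this way in dilute MS even with abundant tryptophan. That is an observed property, and its cause is unknown.

To interpret the plate, include potato dextrose broth, and omit tryptophan from a duplicate of each medium. Spray with van Urk and Salkowski reagents (1:3) and heat for seven minutes at 90°C. Reject any spot that differs from the standard in colour or fails to strengthen with tryptophan. Apply the extracts to DR5::GUS auxin reporter seedlings for 24 hours. Activity from broth alone would show that the strain can make auxin, leaving its role on the agar unsupported, though not excluded.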